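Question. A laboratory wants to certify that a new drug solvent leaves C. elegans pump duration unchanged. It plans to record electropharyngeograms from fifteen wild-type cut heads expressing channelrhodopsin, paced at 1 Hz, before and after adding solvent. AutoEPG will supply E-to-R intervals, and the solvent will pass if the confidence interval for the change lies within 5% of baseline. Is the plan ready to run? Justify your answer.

Model answer. The plan certifies a whole process from a measurement of its first part. Whenever timing ends at an intermediate landmark, a delay beyond that landmark leaves the reading untouched, however precise it is.

Here the landmark is R, the repolarization of the corpus. The terminal bulb repolarizes afterwards, at the small r spike. A solvent that prolonged bulb contraction could therefore pass and then distort later drug experiments. Nemadipine-A can lengthen paced wild-type pumps with no clear change in E-to-R. Findings differ between laboratories, so this is a possibility to test for the solvent.

The scoring must change first. Keep the automatic E and R marks, but have someone blind to treatment mark r, a small recurring deflection with the same polarity as R, searching as far as the next pump. Record unclear spikes as missing and report the scorable fraction in each condition. If many are missing, film the grinder as well. Apply the 5% criterion to per-animal E-to-r values before certifying the solvent.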